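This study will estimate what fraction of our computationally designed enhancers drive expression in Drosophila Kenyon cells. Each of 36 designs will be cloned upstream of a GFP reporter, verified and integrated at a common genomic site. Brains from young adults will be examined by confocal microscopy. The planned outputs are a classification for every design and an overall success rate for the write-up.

A count based on GFP alone would list every dark line as an inactive enhancer without establishing that its target cells were there to be scored. In such screens, GFP-negative lines can also lack the Kenyon cell marker Dachshund, despite correct constructs and working lines at the same site. This can involve most or all of the negatives, so classification will depend on the marker as well as the reporter.

1. Each negative line will be stained in one batch with a positive line and the landing-site stock for GFP, Dachshund, nuclei and the mushroom body marker Fas2.

2. We will use at least ten brains per line from adults under 10 days old. Our chosen protocol is fixation in 4% formaldehyde for 20 minutes, followed by 3 hours of blocking in 5% normal goat serum in PBS with 0.3% Triton X. Rabbit anti-GFP (1:1,000) and mouse anti-Dachshund (dac1-1, 1:250) will be applied overnight at 4 °C, then spectrally separate secondaries (1:500) for 2 hours at room temperature. Fas2 detection must be distinguishable from both.

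3. Stacks will span the full depth of the Kenyon cell clusters and be compared with the controls. Dachshund must label other neurons in the same brain, or staining will be repeated.

4. Lines with GFP in Kenyon cells will be classed as active. Dark lines with normal cells and marker will be classed as having no detectable activity in young adults.

5. Lines specifically lacking both signals in the Kenyon region will be classed as inconclusive and described only as having both signals undetectable. We will test an outcrossed or independent transformant, which may give an interpretable result.

We will report the conservative success rate as active lines divided by all 36, keeping unresolved lines in the denominator and stating their number separately.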